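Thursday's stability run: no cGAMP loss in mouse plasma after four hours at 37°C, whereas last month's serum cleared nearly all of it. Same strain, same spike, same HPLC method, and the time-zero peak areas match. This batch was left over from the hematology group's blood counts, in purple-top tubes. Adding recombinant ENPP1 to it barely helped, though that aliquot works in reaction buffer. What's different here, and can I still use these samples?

Purple-top tubes contain EDTA, which chelates the zinc and calcium that ENPP1 needs. Serum has no chelator, and the excess EDTA in your plasma also explains why the recombinant enzyme barely worked.

Thursday's run therefore says nothing about physiological stability. I would repeat it with serum or lithium heparin plasma (green tops), sampling at 0, 15, 30, 60, 120 and 240 minutes. Include last month's serum with and without 10 mM EDTA to confirm the cause.

If these samples are all you have, try rescuing an aliquot. Expect roughly 5 to 10 mM EDTA, or more if the tubes were underfilled. Titrate zinc chloride in small steps around that range, with about 2 mM calcium chloride and 50 mM HEPES at pH 7.4, since metal binding to EDTA releases acid. Calcium or magnesium alone is unreliable because EDTA holds zinc much more tightly, while excess zinc can precipitate protein. Use a parallel aliquot with recombinant ENPP1 to check the rescue, and treat any restored activity as qualitative.

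The leftover plasma is still useful as a matrix for calibrators and extraction recovery checks. EDTA tubes are also a good choice whenever you want to preserve cGAMP in blood for measurement.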